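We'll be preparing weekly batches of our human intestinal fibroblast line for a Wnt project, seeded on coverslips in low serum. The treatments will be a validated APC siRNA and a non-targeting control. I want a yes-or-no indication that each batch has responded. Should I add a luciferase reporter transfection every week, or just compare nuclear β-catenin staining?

Nuclear staining mixes localisation with overall amount, and mixed readings can create false differences, as when surface charge inflates a film's height under a scanning pipette. The danger arises when a treatment adds protein without triggering the pathway. TGFβ can do so in fibroblasts, although reports vary, so anyone using it should check the nuclear:cytoplasmic ratio.

Your treatment, though, is APC knockdown. It impairs the complex that destroys β-catenin, which is itself a way of activating canonical signalling. In these cells it raises nuclear intensity along with nuclear enrichment, so brighter nuclei mean what you want them to mean.

Choose the staining. Process both coverslips together, image at identical settings, subtract background, and accept batches whose knockdown nuclei are clearly brighter than their controls.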